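A DNA pulldown is meant to collect the partners of a gene-regulating protein from nuclear extract. The protein sits on immobilised DNA as bait. Beyond a certain loading, more bait can recover less partner, possibly because some detaches and ties up partners in solution.

Subtractive hybridization enriches sequences more plentiful in one sample than another, through two rounds of annealing. Extending the first exhausts the single strands required by the second, and can leave nothing to amplify. Both methods have a helpful step that becomes harmful in excess.

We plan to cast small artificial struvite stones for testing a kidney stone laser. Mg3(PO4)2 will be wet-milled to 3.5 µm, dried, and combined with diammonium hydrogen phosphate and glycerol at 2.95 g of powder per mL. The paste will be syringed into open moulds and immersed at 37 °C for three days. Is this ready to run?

The plan takes one treatment a long way with no milder comparison, and so could overshoot the point where side effects overtake benefits. Fineness stands where bait loading and annealing time stood. What probably runs short is water, held back by narrow pores and a rapidly set surface. The laser would be tested on the wrong mineral.

In this paste, such fine powder adds no conversion and leaves only a few percent struvite, forming the less hydrated dittmarite even in small castings. Use powder near 13 µm, and replace a quarter with fines only if syringing demands it. Even coarse paste gives only about two-fifths struvite at three days, so quantify the phases then and at seven days before accepting the stones.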